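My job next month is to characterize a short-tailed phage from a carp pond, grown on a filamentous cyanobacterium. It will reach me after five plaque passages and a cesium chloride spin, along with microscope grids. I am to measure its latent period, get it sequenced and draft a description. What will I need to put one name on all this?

I need a genome count. Even with identical-looking particles, all that purification can leave two dissimilar genomes together. Only one cyanophage stock is known to do this, and nobody knows why or how commonly it happens. I'll sequence nuclease-treated, purified particles from my working stock, assemble every clean read de novo and examine each viral contig. Then I'll map back for stray viral reads or consistently mixed bases. Several genomes would send me to PCR for each, on single-plaque lysates and uninfected cells. Until the reads show just one, the latent period belongs to the stock.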